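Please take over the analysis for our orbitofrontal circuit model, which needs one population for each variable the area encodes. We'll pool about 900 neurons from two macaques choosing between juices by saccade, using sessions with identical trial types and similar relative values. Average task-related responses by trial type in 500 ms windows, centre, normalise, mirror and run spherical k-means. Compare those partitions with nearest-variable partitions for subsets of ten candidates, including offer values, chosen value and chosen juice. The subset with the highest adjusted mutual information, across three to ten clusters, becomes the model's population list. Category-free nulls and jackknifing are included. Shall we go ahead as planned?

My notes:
The model needs every encoded variable, and what I would be reading is the agreement between two ways of dividing the same responses. I need to know whether that agreement actually rises as the list becomes more complete.

Pooling could smear the clusters, since chosen value depends on each session's exchange rate, but identical trial types and similar relative values largely take care of that. Normalising can inflate noise in weak responses, though restricting to task-related ones limits the damage. Mirroring gives each variable two opposite poles, so ten clusters accommodate about five variables. That is tight, but enough for two offer values, chosen value and chosen juice.

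The winning score troubles me more. Monkeys generally take the better offer, so chosen value correlates with the offer values, and each offer also predicts chosen juice. These populations will sit close together on the sphere. K-means tends to split large groups and absorb small neighbouring ones, while adjusted mutual information weights groups by their membership. A coarse partition with two variables could therefore agree almost perfectly with coarse clusters, whereas the true, longer list loses points along every noisy boundary. The adjustment removes chance agreement without charging anything for a variable that both partitions miss. The nulls would only show that some categories exist, and jackknifing could show that the same incomplete answer is very stable. We might then build a decision circuit with no offer value inputs.

I will go ahead with the clustering, but the maximum will not automatically become the population list. First I will run the whole selection on synthetic responses with known populations, using our trial types, measured noise and unequal group sizes. If it reliably recovers the planted lists, the winner stands. Otherwise I will retain variables according to whether they improve prediction of held-out trials for a reproducible group of neurons. I am confident that undercounting is a real risk, though unsure whether these data will trigger it.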